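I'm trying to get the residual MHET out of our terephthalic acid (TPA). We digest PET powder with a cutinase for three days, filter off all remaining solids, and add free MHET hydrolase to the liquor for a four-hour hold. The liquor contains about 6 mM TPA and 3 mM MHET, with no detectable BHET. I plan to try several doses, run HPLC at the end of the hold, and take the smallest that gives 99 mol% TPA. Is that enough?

Yes, that endpoint titration suits your process. Dosing becomes more complicated when free MHET hydrolase shares a vessel with a PET hydrolase that is still attacking plastic. There it can slow depolymerization early and relieve product inhibition only later, so the best dose depends on sampling time. Findings on that effect are mixed, and you would need to check it with a time course if you ever merged the stages. Your solids are filtered off before the second enzyme goes in, so there is no depolymerization left to slow.

1. Divide one well-mixed batch of liquor into equal portions. Bring them to the pH and temperature of your hold, with enough buffer to absorb the acid released.
2. Measure the starting TPA and MHET against standards.
3. Set up an enzyme-free blank and about six doses in twofold steps, each in triplicate. To center the range, note that clearing 3 micromoles per milliliter in 240 minutes requires an average of 0.0125 micromoles per minute per milliliter. Allow several times that activity, since the rate falls as substrate runs out.
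4. Incubate for four hours, quench every portion identically, and run the HPLC.
5. Calculate purity as moles of TPA divided by the summed moles of TPA, MHET and any BHET. With 9 mM in total, your target permits about 0.09 mM MHET, so make sure you can quantify below that level.
6. Check that TPA gained matches MHET lost. A mismatch suggests precipitation or an analytical error.
7. Take the lowest dose at which all replicates pass. If none passes, extend the range and check that the enzyme survives the hold.
8. Add a modest margin and verify the dose on another batch of liquor.

Because the total dissolved product is already fixed, higher purity here directly means more TPA.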